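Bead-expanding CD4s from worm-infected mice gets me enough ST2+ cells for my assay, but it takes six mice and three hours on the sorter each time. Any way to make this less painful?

I'd drop the expansion beads. These cells are already primed, and CD3/CD28 lowers ST2+ frequency and number even with IL-33 present. Culture total CD4s from draining nodes and spleen at 0.5 million/mL for five days with just IL-2 (100 U/mL) and IL-33 (25 ng/mL). Adding both IL-25 and TSLP (25 ng/mL each) can raise yield further, though neither helps singly. This works for H. polygyrus at two weeks but is less certain otherwise, so pilot it against beads with two mice, counting GATA3+ ST2+ FOXP3-negative cells.

IL-33 also activates them, so if you're measuring IL-33 responses, withdraw it a day or two before sorting and recheck ST2. Skip it if prior exposure would spoil your assay.

To shorten the sort, pre-enrich with ST2-PE and anti-PE microbeads, after removing any expansion beads. Two column passes may replace sorting if your assay tolerates lower purity.

Freeze any surplus so one harvest covers several experiments, and compare the new preparation, fresh and thawed, with your current one before switching.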